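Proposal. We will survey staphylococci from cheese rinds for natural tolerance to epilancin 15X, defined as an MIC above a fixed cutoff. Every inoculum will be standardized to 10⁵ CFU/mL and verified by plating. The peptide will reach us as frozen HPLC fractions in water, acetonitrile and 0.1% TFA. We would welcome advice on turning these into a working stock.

Review. Uneven inocula are the usual weakness of such surveys, but your plate counts cover that. I am more interested in your measuring a freshly purified, charged compound against an absolute threshold. Such compounds keep counterions from the solvent, and any influence of those ions runs through the whole data set, leaving no outlier to warn you.

Your peptide will keep trifluoroacetate, even after repeated drying from water. That form of epilancin 15X gives markedly higher MICs, although nobody knows why, so sensitive isolates could be classed as tolerant.

Remove the trifluoroacetate even though there will be too little to affect growth itself. Dilute the fractions with water and lyophilize them. Dissolve the solid in 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight, for at least three rounds in all. Budget four to five days. Make the stock in sterile water only after the last round, and measure its concentration then.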